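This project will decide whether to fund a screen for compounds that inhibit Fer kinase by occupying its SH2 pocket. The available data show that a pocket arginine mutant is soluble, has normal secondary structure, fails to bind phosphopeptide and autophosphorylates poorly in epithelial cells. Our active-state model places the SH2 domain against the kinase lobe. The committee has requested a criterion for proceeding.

A competitor may not mimic the mutation, because a folded arginine mutant can also have a disturbed kinase-activating surface. This has little precedent, so we will test it first.

We will acquire matched, ligand-free ¹H-¹⁵N HSQC spectra of both SH2 variants and calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²] for assigned residues. Lost peaks and shifts exceeding background by two standard deviations will be mapped onto the modelled interface. Changes restricted to the pocket will favour funding. Interface changes will defer it until a cleaner mutant, or ligand stimulation of wild-type Fer, implicates binding.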